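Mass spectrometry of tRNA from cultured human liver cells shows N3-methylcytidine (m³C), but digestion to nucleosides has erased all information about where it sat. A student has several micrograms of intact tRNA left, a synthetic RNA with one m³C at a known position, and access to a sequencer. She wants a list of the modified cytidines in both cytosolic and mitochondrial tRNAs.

A reverse transcriptase arriving at m³C can stop before it, stop just after copying it, continue with the correct base, or continue with a wrong one. Call the corresponding read counts B, A, C and M. Mismatch mapping depends on the last class, so its useful yield is Y = M / (B + A + C + M).

Y is thus the probability of bypass multiplied by the probability of error given bypass. Both concern the encounter with m³C, and neither follows from general fidelity or behavior at m¹A. Those credentials would favor HIV-1 RT or RT-1306, overlooking ProtoScript II, an M-MuLV derivative that combines good bypass with strong misincorporation. Start with ProtoScript II. Support for its lead is narrow, and other sequences or better magnesium conditions for the HIV enzymes could alter the order.

Checking Y requires a known site, so add the synthetic RNA before ligating the 3′ adapter. Attributing mismatches to methylation requires removing the methyl group, so treat about two-thirds of the ligated RNA with AlkB D135S for two hours at 25 °C. Split the rest into untreated replicates.

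Copy each portion with ProtoScript II in its supplied buffer, with 1 mM dNTPs and 10 mM DTT, for one hour at 42 °C. Continue for 16 hours at 35 °C, although this extension's separate benefit is unknown. Because B and A must remain countable, ligate the second adapter to the cDNA.

At each cytidine, the mutation rate r is non-C calls divided by coverage, with T the usual substitute. The share removed by AlkB is S = 1 − (treated r / untreated r). Initially require 20 reads, r ≥ 20% and S ≥ 50%, then adjust using unmodified cytidines and replicate agreement. Position 32 of serine and threonine tRNAs provides a positive control.

Since some m³C stops the enzyme or is copied correctly, r needs calibration to give absolute occupancy. New positions remain candidates until independently confirmed.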